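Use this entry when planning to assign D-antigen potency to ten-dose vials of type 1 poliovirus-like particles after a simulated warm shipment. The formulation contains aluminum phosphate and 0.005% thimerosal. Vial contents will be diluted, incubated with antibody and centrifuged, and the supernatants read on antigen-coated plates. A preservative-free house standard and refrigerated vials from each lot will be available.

1. Before using the house standard, test antigen-free placebo and unstressed vaccine dilutions with and without thimerosal. It depresses peak signal and changes slope without heating, whereas shared parameters require one shape.
2. If placebo is unaffected and the curves overlap, keep the standard.
3. If only antigen-containing wells change, investigate particle damage.
4. If placebo signal falls, the assay has interference. Trial refrigerated vials of identical formulation as the reference, remembering that their own losses stay invisible.
5. Check known samples. At 80–120% recovery, adopt that reference; outside it, try equalizing thimerosal across wells.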